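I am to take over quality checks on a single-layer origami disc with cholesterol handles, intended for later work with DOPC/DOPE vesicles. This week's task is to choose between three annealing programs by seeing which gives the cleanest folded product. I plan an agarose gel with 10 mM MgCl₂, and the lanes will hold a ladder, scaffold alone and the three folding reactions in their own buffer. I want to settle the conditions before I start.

Cholesterol, flat origami and magnesium together make me think about misleading binding shifts. Around 10 mM Mg²⁺, origami can stick to DOPC/DOPE vesicles without help from its anchors. The evidence goes no further than qualitative gel images, and labs disagree about it, so whoever runs the later binding assay should check anchor-free discs with and without vesicles.

But that problem needs a membrane, and none of my lanes contains one. I am only asking how well the discs fold. Magnesium protects the fold, so the ordinary buffer is the right one. Exchanging it away would add a handling step and might damage the structures I am trying to compare.

First, I will divide one mixture of scaffold and staples, in our usual magnesium folding buffer, among the three annealing programs. That way the temperature schedule is the only difference.

Next, I will cast the agarose with 10 mM MgCl₂ and put the same concentration in the running buffer. I will load equal amounts of each reaction beside the ladder and scaffold, and keep the tank cool during the run.

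After staining, I will take an unsaturated image and look for a single sharp product band, ignoring the excess staples running far ahead. For each reaction I will estimate the share of scaffold-containing material in that band, counting smears and anything in the well against it. Cholesterol can make origami clump, so slow material may be aggregates, but it cannot be vesicle-bound discs.

Finally, I will examine the best candidate by atomic force microscopy, because a tidy band does not guarantee the intended shape.

Nothing here calls for changing the buffer. I will run the standard magnesium gel and adopt the program that gives the most correctly shaped single discs.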